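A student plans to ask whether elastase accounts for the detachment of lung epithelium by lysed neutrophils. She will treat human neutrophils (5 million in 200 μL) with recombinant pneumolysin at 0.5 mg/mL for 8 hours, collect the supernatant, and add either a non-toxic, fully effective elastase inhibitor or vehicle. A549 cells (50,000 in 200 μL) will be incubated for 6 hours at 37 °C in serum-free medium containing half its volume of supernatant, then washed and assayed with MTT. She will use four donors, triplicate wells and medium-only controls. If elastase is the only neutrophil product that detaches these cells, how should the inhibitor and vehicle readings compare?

The MTT signal counts cells that are both attached and metabolically active, so everything transferred with the supernatant matters. Lysis releases elastase into the liquid, and clearing the debris leaves behind some enzyme bound to membranes and DNA. Nothing in that step specifically removes the pneumolysin.

The toxin starts at 500 μg/mL, or 100 μg per tube. Some binds neutrophil membranes, and some may aggregate, lose activity or be degraded over 8 hours. However, there are roughly 200 million toxin molecules per neutrophil, far more than the cell surfaces could accommodate. After twofold dilution, up to 250 μg/mL reaches the A549 cells, with no serum cholesterol to quench it. Roughly a few μg/mL or less can kill such cells, so about 99% or more would have to disappear. That cannot be assumed, and even 90% loss would leave a lethal dose.

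Over the next 6 hours, the remaining toxin will perforate the cells regardless of elastase activity. Dead cells either wash away or stay attached without reducing MTT. Any protection from detachment is therefore lost before the final absorbance, and medium-only controls cannot identify the cause.

The inhibitor and vehicle readings will most likely be similarly low, near background, even if elastase is the only neutrophil product that detaches cells. The student should neutralise or remove the pneumolysin, for example with antibody or cholesterol, or lyse the neutrophils by freezing and thawing. A toxin-only control carried through the same steps should read like medium before the inhibitor comparison is interpreted.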